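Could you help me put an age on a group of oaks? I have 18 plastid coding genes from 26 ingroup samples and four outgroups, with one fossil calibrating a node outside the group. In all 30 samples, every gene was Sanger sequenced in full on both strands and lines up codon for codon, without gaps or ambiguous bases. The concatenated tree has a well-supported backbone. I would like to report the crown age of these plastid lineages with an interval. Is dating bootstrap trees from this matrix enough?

Yes, that is a suitable plan. Ages resting on an outside fossil can move when assembly, alignment or sample filtering changes the crown's depth relative to the calibrated node. That becomes a concern when divergent outgroups are hard to align or genes are patchily recovered. Your sequences are complete, directly read and unambiguously aligned, including the outgroups. Another sensible aligner would return the same matrix, and every completeness threshold would keep the same samples. Go ahead with the alignment you have.

1. Select substitution models, considering partitions by codon position, and infer the maximum-likelihood tree. Root it with the outgroups.
2. Generate a few hundred bootstrap alignments. Estimate their branch lengths on that fixed topology, and root all the trees identically.
3. Define the calibrated node in treePL by two tips whose common ancestor it is. Enter the fossil's minimum age, a justified maximum and the number of alignment sites.
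4. Run the priming step on the best tree and copy the suggested optimization settings into your configuration.
5. Cross-validate smoothing over several orders of magnitude. Take the value with the lowest error, extending the search if it falls at an edge.
6. Date the best tree and the replicates with the thorough option. Repeat the best-tree run to confirm that the optimization settles on the same answer.
7. Report the crown age with the 2.5th and 97.5th percentiles of the replicate ages.
8. Check how the age responds to other plausible calibration ages and another clock model, as in any dating analysis.

In the paper, explain that the bootstrap interval describes site-sampling uncertainty, conditional on the topology, model and calibration. Keep calling the result a plastid crown age, since oaks exchange plastids through hybridization and the species may have a different history.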